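When you interpret DNA mixtures in MaSTR, you might expect the Simple likelihood ratio (LR), labelled "sub-source", to address whether someone contributed at all. You might also expect assuming one contributor too many merely to move non-contributors towards an LR of 1. Instead, that overcount gives non-contributors Simple LRs of roughly ten thousand to tens of billions. Their Overall LRs, labelled "sub-sub-source", stay below or near 1.

The Simple LR runs higher because it ignores contributor position. The Overall LR holds the person in one position across all loci, then averages those whole-profile LRs over positions. Despite its label, it therefore addresses whether the person contributed at all.

Report the Overall LR, because it avoids these strong false inclusions. With one contributor too many, true donors keep strongly supportive Overall LRs, most shifting by about a hundredfold or less. The cost comes with one contributor too few and none known, when Overall falsely excludes true donors more than twice as often as Simple does. Most minor or equal donors then fall below 1, while clear major donors usually change little. If you undercount with a minor donor set as known, both LRs can exclude even the largest donor.

The overcounting effect holds in MaSTR 1.11 with PowerPlex Fusion 5C, for three- and four-person mixtures at about 50–500 pg per donor. It isn't established for other contributor numbers, larger overcounts, more dilute or degraded samples, relatives, or other kits, versions or programs, so do not assume Simple is safe there. The usual expectation that the two LRs agree still holds when you model two people with one known, where they are identical. At the correct contributor number, Simple still usually runs higher but puts non-contributors far below 1, although that observation is unquantified.

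To check your own setup, rerun a known mixture at its true contributor number and at one more, recording both LRs for the donors and several non-contributors. Check calibration under each number with many simulated non-contributors too. For a calibrated LR, the chance of a non-contributor reaching x or more is at most 1/x, so no more than about one in a thousand should reach 1,000.

After those checks, the first thing to try when a case's contributor number is uncertain is to run each plausible number and disclose any conclusions that change. Each extra run takes about 3–30 minutes, and the benefit for unknown mixtures isn't established.

If both LRs lift non-contributors well above 1 in your check, investigate the model. If neither does, confirm your version's definitions and try more mixtures. If only Simple does, report Overall.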